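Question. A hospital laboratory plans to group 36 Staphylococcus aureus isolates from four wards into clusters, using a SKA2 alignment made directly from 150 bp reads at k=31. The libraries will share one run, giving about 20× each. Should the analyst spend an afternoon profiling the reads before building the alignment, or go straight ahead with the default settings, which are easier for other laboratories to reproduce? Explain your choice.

Model answer. The defaults demand a fixed amount of evidence from every candidate, however little the sample supplies. Such a demand removes faint true cases together with the noise, and their absence then passes for biology. When mammary progenitors are scored by whether they grow a visible organoid, for instance, those making small clones are recorded as no progenitors at all.

Here, being visible means that a k-mer occurs five times. Average k-mer coverage is at most 20 × 120/150, or 16, and falls further once k-mers with a base below Q20 are rejected. Sites must also survive in most isolates. Missing SNPs could draw unlinked patients into one cluster.

The afternoon is well spent, because near 20× the default minimum count can lose more than half of the real SNPs. The analyst should run `ska cov` at k=31, including the shallowest isolates, choose a cutoff from the fitted histogram or its trough, and pass it to `ska build` as `--min-count`. The likely value is 3, which should recover about 90%.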